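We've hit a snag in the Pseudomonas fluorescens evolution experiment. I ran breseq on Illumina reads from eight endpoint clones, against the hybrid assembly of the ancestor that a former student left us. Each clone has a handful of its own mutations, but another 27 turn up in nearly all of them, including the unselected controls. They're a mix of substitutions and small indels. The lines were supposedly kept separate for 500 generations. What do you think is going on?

Most likely those 27 are errors in the ancestor's assembly. breseq reports every difference from the reference, so a wrong reference base looks like a mutation in every clone, controls included. Hybrid assemblies can retain both homopolymer indels and substitutions in repeats.

The next possibility is that they are real but predate the experiment, because the sequenced colony and your founder came from different stocks or passages. Cross-contamination comes a distant third, as one lineage would have had to take over nearly every line. Parallel evolution tends to hit the same genes, and wouldn't produce 27 identical changes.

The quickest test is to run the ancestor's original Illumina reads through breseq against its own assembly. If the same calls appear, the assembly is wrong. If those reads support the assembly, or you can't find them, sequence the frozen stock that actually founded the lines. Finding the variants there means they didn't evolve during your experiment. Use polymorphism mode (-p) on a population sample to catch a mixed founder. Sanger sequencing of four or five sites makes a cheap first check.

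Also look closely at that "nearly all". Make a table with gdtools COMPARE and inspect the reads wherever a clone seems to lack a shared call. Often the variant is there but fell below threshold through low coverage or ambiguous mapping. If some clones clearly carry the reference allele, a mixed founder or contamination becomes more plausible.

If the variants are ancestral, put the confirmed ones in a GenomeDiff file, update the reference with gdtools APPLY, reannotate and rerun all eight clones. That is better than just subtracting them, because a false frameshift can distort the annotation of a real mutation in the same gene. If the founder lacks them, genotype your frozen intermediates to find when they spread, and treat the affected lines as non-independent.

I expect the experiment is fine, and each clone's private mutations are your real results.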